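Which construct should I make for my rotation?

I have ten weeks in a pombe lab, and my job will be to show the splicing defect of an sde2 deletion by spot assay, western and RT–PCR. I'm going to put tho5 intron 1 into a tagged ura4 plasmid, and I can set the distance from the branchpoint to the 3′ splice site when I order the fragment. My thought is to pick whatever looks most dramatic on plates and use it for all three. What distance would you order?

Order three versions: about 30 nucleotides for the spot assay, about 21 for the western, and 9–12 as an efficiently spliced detection control. Put each into both wild type and the deletion so that you can see the whole series side by side.

The 30-nucleotide version will give you the dramatic plate, but it makes little spliced product even in wild type. If you use it for everything, you risk spending your rotation comparing two nearly invisible bands. With 21 nucleotides, both strains grow without uracil, so it looks unpromising on plates, yet the protein difference is much easier to see. Don't throw those transformants away. There is also no benefit in stretching to 40, where wild type itself grows poorly.

For the plates, spot fivefold dilutions without uracil and give them three days at 30°C. For the western, load equal amounts of extract and include the efficient control. The ideal distance for RT–PCR hasn't been pinned down, but it follows the western's trend, so begin that assay with your 21-nucleotide strains.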